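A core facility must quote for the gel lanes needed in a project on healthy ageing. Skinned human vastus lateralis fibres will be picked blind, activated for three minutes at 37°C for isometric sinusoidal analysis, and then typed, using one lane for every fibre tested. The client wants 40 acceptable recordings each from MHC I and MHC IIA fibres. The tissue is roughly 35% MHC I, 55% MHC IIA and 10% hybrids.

A picked fibre belongs to a type with probability p and passes with probability 1 − e. Obtaining n recordings therefore takes about N = n/[p(1 − e)] fibres.

Fast fibres' reputed heat fragility suggests a large e, but damage appears protocol-dependent. Combine glutaraldehyde-fixed ends, an initial 15°C activation and oscillations of 0.05% of length, and e is about 0.05 for both types.

The rarer MHC I thus governs: 40/(0.35 × 0.95) rounds up to 121 lanes, or 130 allowing 12% exclusions. Evidence is limited, so check e in the first batch.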